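A microbiologist would assume that starters diluted to equal density are equivalent. Yet I read that Acinetobacter from a still culture builds much more biofilm on glass than it does from a shaken one, probably because accumulated signals prime attachment.

Worms are similar. Reared at 24°C rather than 20°C, they form hardly any large stress granules in the gonad core under the same heat shock, possibly through acclimation. Both assays partly report what happened before they began.

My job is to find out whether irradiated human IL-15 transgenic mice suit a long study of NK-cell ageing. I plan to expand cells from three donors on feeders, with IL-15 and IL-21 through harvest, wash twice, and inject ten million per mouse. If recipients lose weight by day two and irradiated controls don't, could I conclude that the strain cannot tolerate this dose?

I would be blaming a number, when equal numbers of cells can bring different lasting states. My dose matches the starter density, and my cytokines match the stillness or warmth. Freshly expanded NK cells are known to cause early, donor-dependent weight loss in these mice, probably through activation, so I might abandon a usable model.

I couldn't conclude that without resting the cells, which can prevent both weight loss and IFN-γ release while apparently preserving engraftment. I'll wash them and give them their last 48 hours in cytokine-free RPMI with 10% serum. Then I'll pilot each donor with daily weights and humane endpoints, trying four days if weight still drops.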